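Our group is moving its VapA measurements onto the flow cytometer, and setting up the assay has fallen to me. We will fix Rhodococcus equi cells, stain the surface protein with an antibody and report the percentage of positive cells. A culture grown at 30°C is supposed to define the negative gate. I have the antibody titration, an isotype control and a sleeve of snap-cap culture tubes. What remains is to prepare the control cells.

The gate will only be as good as those cells. The snap-cap tubes are plastic, and growth in plastic can bring on VapA production at 30°C. If I draw the boundary above cells that already carry the protein, I will score real positives as negative. An isotype control helps with nonspecific staining, but it cannot make an induced culture negative.

I'll therefore raise both the starters and three independent control cultures in glass, using brain heart infusion near pH 7 at 30°C and 200 rpm. Matching glass cultures at 37°C will supply positives. I'll collect them at the same growth phase, check that the broth has not acidified and fix promptly. An immunoblot of unfixed portions should show no VapA at 30°C.

I don't know how far plastic would shift fluorescence, since transcript changes need not translate directly. Before using that sleeve, I would grow several tubes beside glass at 30°C with equal fill and shaking, and require staining to agree within replicate variation. A pass would cover only that lot number.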